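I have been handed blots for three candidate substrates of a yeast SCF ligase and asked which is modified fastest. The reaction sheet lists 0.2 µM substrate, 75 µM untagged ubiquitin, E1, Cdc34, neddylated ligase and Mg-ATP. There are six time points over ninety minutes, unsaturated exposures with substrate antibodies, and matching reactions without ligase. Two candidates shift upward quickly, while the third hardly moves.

Can I take the slow one at face value? I would hesitate if the ubiquitin carried His6, because that tag can depress one substrate's modification while its neighbours react normally. The sheet specifies untagged ubiquitin, though. That cause is absent, and I can analyse these blots as they stand.

I will measure the unmodified band in each lane, subtract local background, and compute 1 − U(t)/U(0), with U(0) taken from that candidate's starting sample. Then I will fit the early, roughly linear points and subtract the slope of the corresponding reaction without ligase. Sorting those corrected slopes gives the answer. I will leave ladder darkness out of it, since the three antibodies respond differently.

If the numbers match what I see, I will report the third candidate as the poorest substrate under these conditions with Cdc34. Should anyone want to know why, its folding, its binding to the ligase, a missing priming modification and the choice of E2 are sensible leads. My summary will describe an in vitro ranking, since these reactions cannot establish what the ligase regulates in yeast.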